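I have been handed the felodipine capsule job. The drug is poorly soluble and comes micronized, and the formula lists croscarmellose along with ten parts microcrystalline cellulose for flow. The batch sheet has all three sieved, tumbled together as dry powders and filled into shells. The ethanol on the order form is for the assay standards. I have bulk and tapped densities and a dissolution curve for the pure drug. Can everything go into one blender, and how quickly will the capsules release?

A hasty plan would split this batch into stages to avoid a problem it cannot have. Order deserves attention when a poorly soluble drug is dried from solution in contact with microcrystalline cellulose. That can slow or speed release relative to a dry blend, and labs disagree about the direction. In that case I would load the croscarmellose alone, add the cellulose after drying, and check against both a dry blend and the same composition dried together.

My ethanol, however, only goes into volumetric flasks. The drug stays solid throughout manufacture, so nothing dries onto the cellulose. One blender will do.

I will sieve the powders, dilute the drug geometrically with the excipients, tumble them and sample several positions for uniformity. Carr's index is 100 × (tapped density − bulk density) / tapped density, and I want about 20% or less. Then I will fill the capsules and measure dissolution under the conditions used for the pure drug, including early time points. The batch sheet stands as written.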